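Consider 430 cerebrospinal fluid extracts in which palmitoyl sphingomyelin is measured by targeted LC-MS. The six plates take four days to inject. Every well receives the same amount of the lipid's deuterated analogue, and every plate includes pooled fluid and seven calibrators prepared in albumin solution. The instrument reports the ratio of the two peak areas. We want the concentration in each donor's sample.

At time t, concentration C produces the ratio R = a + b(t)C. Co-elution of the labelled analogue does not guarantee constant b, particularly for sphingolipids. With a steady intercept, the opening curve therefore returns C × b(t)/b(0), so a slope falling by a fifth makes results a fifth too low. Pooling curves merely changes the denominator, preserving the trend.

The error disappears when the denominator matches b(t). Hence fit each plate's calibrators separately, weighted 1/C, and calculate (R − a)/b from whichever curve was injected closest. Check that the pooled fluid reads level throughout.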